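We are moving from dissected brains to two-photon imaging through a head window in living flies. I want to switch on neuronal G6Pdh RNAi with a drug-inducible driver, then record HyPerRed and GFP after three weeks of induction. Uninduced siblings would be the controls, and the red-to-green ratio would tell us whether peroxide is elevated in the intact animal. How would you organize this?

Three weeks of induction matters more here than the change of microscope. HyPerRed appears to go dark in fly neurons after such prolonged knockdown, with controls less affected, although the evidence is anecdotal. Your ratio could then suggest that induction lowers peroxide. GFP cannot rescue a missing red signal, and might fade too.

Prepare a few induced, uninduced and sensorless flies at the full three weeks. Match power, gain and depth, and inspect each raw channel against the sensorless background before dividing.

Then expose the brains to an oxidant and reverse it. I would first try 600 µM H2O2 followed by 10 mM pyruvate, which works in larval eye discs permeabilized with digitonin. Both groups must show a rise and a return at each age you compare.

Keep some siblings unoperated for 4-hydroxynonenal staining (1:100), normalized to N-cadherin (1:10) in the mushroom body calyx, as an independent measure of late damage.

If both groups are visible and responsive, record at three weeks. Otherwise, report the failures as unmeasurable and record after five days of knockdown, when the sensor is still measurable.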